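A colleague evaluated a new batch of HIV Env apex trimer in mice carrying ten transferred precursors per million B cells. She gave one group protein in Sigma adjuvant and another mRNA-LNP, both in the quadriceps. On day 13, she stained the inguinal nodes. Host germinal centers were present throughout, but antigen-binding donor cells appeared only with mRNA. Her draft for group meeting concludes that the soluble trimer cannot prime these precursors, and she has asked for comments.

Donor recruitment reflects the delivery route as well as the immunogen. Apex trimer in Sigma adjuvant can give almost no response from muscle while priming well from the peritoneum, so her conclusion does not yet follow. The host germinal centers cannot show that the apex arrived intact.

She should repeat the protein arm intraperitoneally, 24 hours after transfer. Each mouse needs 10 μg in 100 μL of PBS, mixed with 100 μL of adjuvant for at least 25 minutes. She should then measure the donor share of splenic germinal center B cells on days 8 and 13, verifying specificity with antigen and epitope-knockout probes. The mRNA arm stays as it is, and quadriceps protein becomes an additional route control. That control matters because the effect has a narrow evidence base and no established mechanism.

A convincing negative also requires epitope-specific IgG testing and an intraperitoneal positive control at about 100 precursors per million. For now, her slide should say that priming was undetected with this intramuscular regimen.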